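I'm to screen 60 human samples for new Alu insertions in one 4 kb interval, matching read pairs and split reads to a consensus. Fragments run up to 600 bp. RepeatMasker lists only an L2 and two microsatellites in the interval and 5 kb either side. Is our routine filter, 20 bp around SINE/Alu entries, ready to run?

One label and one margin make me pause, since a similarity search also finds relatives filed under other names, and some evidence reaches far from its source. Across a genome, 7SL RNA loci, from whose RNA Alu descends, give false calls and need a 200 bp exclusion. Reference Alus need about a fragment length for read-pair calls, though long split reads can do without that.

But both errors require a source nearby. I have no Alu or 7SL annotation within 5 kb, and my fragments span 600 bp at most. Neither mask would touch a base of my interval. I'll run the routine filter unchanged.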